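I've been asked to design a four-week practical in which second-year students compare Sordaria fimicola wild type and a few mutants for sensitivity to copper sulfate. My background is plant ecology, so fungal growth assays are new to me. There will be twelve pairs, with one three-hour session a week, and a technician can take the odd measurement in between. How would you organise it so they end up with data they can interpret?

I would measure radial growth on agar, with each pair comparing wild type and one mutant. Pilot the doses first, trying 0 to 4 mM on one medium, since media bind copper differently.

- In week 1, students practise transferring 5 mm plugs from young colony margins.
- In week 2, they inoculate a control and four concentrations.
- In week 3, they analyse results and repeat with three plates per strain at zero and a roughly half-inhibitory dose.
- In week 4, they pool data, treating pairs as blocks.

Sordaria can fill a plate within three days at 25 °C, so have the technician mark colony edges at about 24 and 48 hours for students to measure later. Express growth rates relative to each strain's copper-free control, so slow growers aren't mistaken for sensitive ones.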